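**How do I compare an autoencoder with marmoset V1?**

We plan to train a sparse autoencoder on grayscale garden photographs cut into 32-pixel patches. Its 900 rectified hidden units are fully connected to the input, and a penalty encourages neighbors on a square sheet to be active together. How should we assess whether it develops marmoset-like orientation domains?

**Best answer**

Start with what decides a unit's address: shared activity, with nothing anchoring it to a location. Such sorting can create neat groups among things that are thoroughly intermingled in the world.

Your sheet could hold separate vertical and horizontal islands that look at the same pixels, which you would mistake for cortical domains. Topographic ICA does this. For your autoencoder it is only a suspicion.

The sheet can represent cortex only if it is smoothly retinotopic, so judge clustering in visual space. Fit Gabors, discard poor fits, and draw each unit at its receptive-field center, colored by orientation, without smoothing. For four, five and six orientation classes, measure each class's spatial unevenness as its Kullback–Leibler divergence from an even spread. Compare that with 10,000 equally sized random point sets, and with orientations shuffled among the fixed centers. Real domains should exceed both baselines, and only then should you compare their spacing with the marmoset's.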